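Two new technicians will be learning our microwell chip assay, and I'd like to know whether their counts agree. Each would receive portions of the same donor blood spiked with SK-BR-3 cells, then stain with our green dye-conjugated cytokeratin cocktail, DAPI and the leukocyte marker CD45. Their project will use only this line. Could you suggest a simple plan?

Use your present stain. Directly labelled cocktails miss about nine in ten cells when low-cytokeratin lung cancer lines are spiked into blood and counted on microwell chips, and those lines need unlabelled primaries with a fluorescent secondary. SK-BR-3 has plenty of cytokeratin, so direct staining is adequate and the extra step gives no clear benefit.

Give both technicians coded replicate samples at several spike levels. Have them count nucleated, cytokeratin-positive, CD45-negative cells using identical thresholds. Plot their paired differences, and sign them off if agreement meets your usual tolerance.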